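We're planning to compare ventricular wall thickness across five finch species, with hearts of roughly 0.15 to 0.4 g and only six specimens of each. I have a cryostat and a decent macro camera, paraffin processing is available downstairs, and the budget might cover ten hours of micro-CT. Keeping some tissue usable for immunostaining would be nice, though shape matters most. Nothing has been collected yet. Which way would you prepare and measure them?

I'd arrest the hearts in diastole, fix them and use iodine-enhanced micro-CT, followed by paraffin histology. With only six per species, being able to align every heart digitally to the same plane is a real advantage.

1. Pilot two spare hearts through to immunostaining, using about an hour of scanner time.

2. Record body mass and tarsus length. Immediately after death, flush the heart with heparinised saline containing about 50 mM KCl, then drain, blot and weigh it. Keep the delay consistent, because contraction state can outweigh species differences.

3. Immerse in 20 volumes of neutral buffered formalin for 24 hours, with the vessels open and nothing pressing on the walls. Avoid inflating by syringe, which easily stretches the right ventricle.

4. Stain in buffered Lugol's, at around 1 to 2% total iodine, for roughly two to four days, letting the pilot set the time for your largest hearts. Buffering limits shrinkage.

5. Mount in 1% agarose in sealed tubes and scan at 15 to 20 µm voxels, mixing species across batches. Eight hours allows 16 minutes per heart and leaves an hour for repeats, so ask about scanning several together.

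6. Blind to species, measure both free walls and the septum at 25, 50 and 75% of ventricular length, excluding papillary muscles and the muscular right atrioventricular valve. Take muscle volumes too, since they depend much less on contraction, and account for body size in comparisons.

7. Remove the iodine with sodium thiosulfate and embed in paraffin. Many antibodies still work after retrieval, but test yours.

If scanning proves too slow or costly, set the fixed hearts in agarose, cut 1 mm transverse slices and photograph them with a scale in the same plane. That works well for the left wall, is less precise for the right, and spares antigens the iodine. Use one method for all thirty. Paraffin sections shrink and cryosections distort, so I'd reserve both for staining, collecting extra hearts if an essential antibody needs unfixed tissue.

If you instead freeze the hearts whole and photograph the block face, fill each ventricle with only half its predicted stroke volume of OCT (0.5 × 0.175 × M^1.05 mL, where M is heart mass in grams), since a full one can split the right wall during freezing. The best fraction is uncertain in hearts this small, so check spares for tears first.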